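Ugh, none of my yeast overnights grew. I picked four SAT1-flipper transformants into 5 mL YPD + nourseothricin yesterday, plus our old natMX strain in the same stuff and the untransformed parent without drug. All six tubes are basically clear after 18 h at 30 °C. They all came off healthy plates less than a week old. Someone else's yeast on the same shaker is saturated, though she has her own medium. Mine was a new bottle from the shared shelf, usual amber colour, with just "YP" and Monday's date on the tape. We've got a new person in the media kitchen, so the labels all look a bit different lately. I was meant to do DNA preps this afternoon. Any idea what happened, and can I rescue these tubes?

Your bottle almost certainly has no glucose. "YP" usually means just yeast extract and peptone, with the sugar added separately, and it looks much like YPD. Nourseothricin can't explain the drug-free parent failing, and your neighbour's culture clears the shaker. The cells should still be alive, but S. cerevisiae carrying the MAL2-driven flipper grows poorly in nourseothricin broth even with glucose, possibly because leaky FLP keeps excising the marker.

1. Add 0.55 mL of sterile 20% glucose, or 0.26 mL of 40%, to each tube for about 2% final. There's no need for more drug.
2. Return them to the shaker. Rising turbidity in the parent and natMX tubes within four to six hours confirms it, though a light inoculum may need overnight. Correct flipper clones may stay thin.
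3. Ask the media kitchen what went in, or try a glucose test strip on a sample. If it is plain YP, flag the rest of the batch.
4. Start backups from your plates. Spread the transformants as 2 × 2 cm patches on YPD agar with 10 or 75 µg/mL nourseothricin, and grow the controls in proven YPD, with drug as before.

Plan on doing the preps tomorrow, or a day later if the patches are thin. If you only need PCR template, colony PCR or a quick lithium acetate/SDS prep from the plates will work this afternoon.

Scrape the fresh patches for your flipper stocks and final DNA, because a night without glucose can derepress MAL2-FLP and let more cells excise the cassette early.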